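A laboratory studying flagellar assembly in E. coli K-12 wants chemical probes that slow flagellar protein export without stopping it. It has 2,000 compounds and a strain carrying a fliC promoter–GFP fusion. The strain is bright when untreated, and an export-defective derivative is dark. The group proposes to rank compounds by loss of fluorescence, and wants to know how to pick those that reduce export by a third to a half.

Start with how fluorescence arises. Export removes FlgM, which otherwise holds the sigma factor FliA inactive. If a compound inhibits export by a fraction i, fluorescence is therefore some function f(i), shaped by that regulatory circuit.

The controls fix f(0) and f(1) but say nothing about intermediate values. If the remaining export clears enough FlgM, f(0.4) can equal f(0), and no cutoff separates them. Feedback in Yersinia appears to behave this way until inhibition reaches about 70%, although the evidence is limited and the figure need not transfer to flagella.

Now consider an exported protein in the supernatant. In a linear assay, its signal per cell is S = B + k(1 − i). The export mutant gives B, and vehicle gives B + k. Hence:

i = 1 − (S − S_mutant)/(S_vehicle − S_mutant).

Measure S for all 2,000 compounds, for example by immunoassay of secreted FlgM. Keep reproducible decreases beyond replicate noise, even in bright wells, and exclude toxicity and reduced FlgM synthesis. Let GFP select compounds only if graded inhibition, checked on blots, shows that it responds in the desired range.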